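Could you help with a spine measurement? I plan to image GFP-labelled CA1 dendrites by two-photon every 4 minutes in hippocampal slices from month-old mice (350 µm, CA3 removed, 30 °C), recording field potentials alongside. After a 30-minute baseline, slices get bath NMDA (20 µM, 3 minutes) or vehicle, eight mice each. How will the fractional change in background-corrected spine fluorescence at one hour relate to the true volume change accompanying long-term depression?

Let's start with what we're counting. Cytosolic GFP exchanges between spine and shaft within about a second, so integrated spine fluorescence is volume times GFP concentration times detected brightness per molecule. If those last two hold steady, fluorescence tracks volume, even for heads below the resolution limit.

Could flooding the slice with NMDA shrink spines nonspecifically? Ion influx draws water in, so we would mainly expect acute swelling, with beading and spine collapse if the insult were severe. To mislead us, that injury would have to persist for an hour. Three minutes at 20 µM is a mild, standard induction from which healthy slices recover. Smooth shafts, a recovered fibre volley and field responses settling at a stable depressed level would support that here.

What about brightness? NMDA acidifies neurons, which dims GFP, and tissue swelling changes scattering. Vehicle slices won't reproduce either effect. With an EGFP pKa near 6, a fall from pH 7.2 to 6.7 costs roughly 10%, enough to distort the early frames. But both effects should largely subside within tens of minutes of washout, and the neighbouring shaft in our images would reveal any lingering dimming.

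So at one hour, we expect the fractional fluorescence change to match the fractional volume change approximately one to one, after allowing for drift in the vehicle group. A 20% fall means about 20% less volume. We should integrate over the whole head in each stack, confirm that shaft brightness has recovered, and treat the first few post-NMDA frames cautiously.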